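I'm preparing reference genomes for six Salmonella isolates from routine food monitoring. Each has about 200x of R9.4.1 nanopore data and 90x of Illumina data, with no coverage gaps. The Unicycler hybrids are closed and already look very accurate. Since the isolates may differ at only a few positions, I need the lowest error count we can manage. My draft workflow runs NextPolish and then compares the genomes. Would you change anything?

Yes, I would insert medaka ahead of NextPolish. Your draft is likely to leave a few dozen mistakes per genome, which could outnumber the real differences. The extra step should bring that down to roughly half a dozen.

Start by looking up your basecaller settings, select the corresponding medaka model, and polish each hybrid once with its own nanopore reads. The output will look alarming, with errors on the order of a couple of thousand. Most are wrong homopolymer lengths. In exchange, the long reads appear to fix places, such as repeated genes, where Illumina reads cannot be assigned confidently.

Next, apply NextPolish four times with the Illumina data. Your coverage should be ample to restore the homopolymers. Assess accuracy only after this stage.

For one isolate, run your original workflow too, and review both kinds of reads wherever the results conflict, since polisher performance varies among datasets. If your eventual comparison ignores indels, expect a smaller gain and consider Polypolish or POLCA as the finishing tool.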